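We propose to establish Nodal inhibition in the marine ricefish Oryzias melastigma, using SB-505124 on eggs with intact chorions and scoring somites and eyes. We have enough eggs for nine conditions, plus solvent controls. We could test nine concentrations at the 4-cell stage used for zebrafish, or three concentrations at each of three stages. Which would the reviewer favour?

The first design treats another species' timing as settled. Tolerance of a drug can depend on developmental age differently in different animals, and a series with a single start cannot reveal this.

All nine doses would begin during cleavage, when zebrafish tolerate this inhibitor but Japanese medaka are reported to disintegrate. Since the cause is unknown, I can only suspect the same of your ricefish. If it holds, you might find nothing between ineffective and lethal, and abandon a useful drug.

I favour the second design. In Japanese medaka, waiting for the blastula stage lets just 7.5 µM produce intact embryos with somite loss, severe neural defects and frequent cyclopia. Cross 4-cell, early blastula and late blastula starts with, say, 2.5, 7.5 and 22.5 µM. Score survival and phenotype separately, then choose a stage that preserves survival and the lowest dose giving consistent defects.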